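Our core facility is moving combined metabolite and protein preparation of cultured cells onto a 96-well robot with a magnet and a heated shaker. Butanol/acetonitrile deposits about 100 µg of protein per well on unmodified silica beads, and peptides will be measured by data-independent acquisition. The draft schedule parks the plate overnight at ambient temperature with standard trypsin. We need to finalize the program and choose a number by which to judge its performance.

Consider what the magnet does. It divides each well into released peptides, which are measured, and retained protein, which is discarded. If F identified peptides are fully cleaved and M contain missed sites, the cleavage score is F/(F + M). Retained protein appears nowhere in that expression, and halving both counts leaves it unchanged. On any instrument, the digest with the best score can thus reveal the fewest proteins.

Performance must instead be judged by what equal inputs yield, meaning protein and peptide counts, supported by coverage and reproducibility. On that basis, expect a short, hot digest to deliver around a quarter more proteins than the ambient overnight step.

Program the robot to dispense 100 µL of rapid digestion buffer containing 5 mM TCEP and 20 mM chloroacetamide, then 4 µg of heat-stable rapid trypsin. Seal and shake for 60 minutes at 60 °C and 1,000 rpm. Transfer the supernatant into 50 µL of 2.5% trifluoroacetic acid and desalt.

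The margin is uncertain on a new platform, so confirm it with about four wells per program.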